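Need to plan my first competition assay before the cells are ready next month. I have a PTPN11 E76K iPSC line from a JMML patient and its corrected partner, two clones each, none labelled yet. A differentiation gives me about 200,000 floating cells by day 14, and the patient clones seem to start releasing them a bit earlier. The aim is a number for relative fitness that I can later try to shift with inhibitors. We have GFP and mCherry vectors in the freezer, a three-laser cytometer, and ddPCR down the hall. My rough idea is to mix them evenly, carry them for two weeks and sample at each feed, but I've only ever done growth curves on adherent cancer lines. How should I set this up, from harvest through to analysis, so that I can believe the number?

I'd leave the cells unlabelled and use ddPCR for E76K, avoiding reporter silencing and transduction bias. This month, validate the assay on known iPSC mixtures. For a heterozygous variant, mutant cell fraction is twice the allele fraction.

Differentiate all four clones together. Clear the floaters on day 12 and collect on day 14, so earlier release doesn't mean older cells. Sort live CD34+CD43+ cells and mix all four mutant/corrected pairings 1:1, seeding 10,000 cells per 200 µL in duplicate, with unmixed controls. Pilot the sorted yield first.

Use SFEM with 50 ng/mL each of SCF, TPO and FLT3L, comparing 0.1 and 10 ng/mL GM-CSF, since saturation can hide the mutant advantage. Sample at mixing and every three or four days for two weeks, ideally taking 3,000 cells or more. Count, record splits and stay below a million per mL. Include adherent cells, and check CD34 and CD14 weekly for maturation.

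Plot ln(mutant/corrected cells) against days. The slope is your fitness difference per day. Run three independent differentiations as your replicates, and believe the number if the pairings agree and a 1:4 mix gives a similar slope. That mix also leaves more headroom if mutants take over quickly. For inhibitors, compare slopes against vehicle alongside absolute counts, since the ratio can shift while both populations die.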